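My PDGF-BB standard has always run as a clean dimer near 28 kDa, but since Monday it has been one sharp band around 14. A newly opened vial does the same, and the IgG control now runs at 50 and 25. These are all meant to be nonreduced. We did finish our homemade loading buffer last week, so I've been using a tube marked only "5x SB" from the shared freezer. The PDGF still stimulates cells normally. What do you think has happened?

That "5x SB" almost certainly contains DTT or β-mercaptoethanol. PDGF-BB is a disulfide-linked dimer of roughly 14 kDa chains, and 50 and 25 kDa are the heavy and light chains of reduced IgG. Normal activity suggests your PDGF stock is fine.

Make fresh 5x buffer with 250 mM Tris-HCl pH 6.8, 10% SDS, 50% glycerol and 0.05% bromophenol blue. Run both proteins in each buffer, leaving empty lanes between the sets because reductant diffuses sideways. The fresh buffer should restore PDGF to 28 kDa and IgG to about 150.

If both sets still run reduced, replace the running buffer and any shared diluent, and rinse the tank. Label the mystery tube, and repeat any other nonreducing gels you've used it for.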